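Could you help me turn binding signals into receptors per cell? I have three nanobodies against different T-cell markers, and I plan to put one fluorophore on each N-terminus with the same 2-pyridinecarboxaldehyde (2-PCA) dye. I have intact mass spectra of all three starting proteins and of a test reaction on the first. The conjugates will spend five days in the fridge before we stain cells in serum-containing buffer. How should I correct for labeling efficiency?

You need a separate correction for each nanobody, valid on staining day, and you may need different reagents. Conversion, attachment site and stability all depend on the protein–reagent pair, so your test reaction cannot speak for the other two. Screen before ordering the dye.

1. Confirm that each N-terminus is free. Proline at position two rules out 2-PCAs and triazolecarbaldehydes.
2. Test every nanobody with two different 2-PCAs, a triazolecarbaldehyde and an oxazoline, remembering that the oxazoline also modifies lysines. Use 50 µM protein and 100 equivalents of reagent in phosphate, pH 7.5, for 23 hours at 37 °C.
3. Take intact spectra before and after 24 hours of dialysis at 4 °C. Divide the singly modified intensity by the total for all forms, including unmodified protein. Report multiple labeling separately.
4. Look for surviving double labels and for peaks 18 Da above the expected dehydrated 2-PCA product. Even 2-PCAs can attach persistently away from both the terminus and lysine. If multiple labels survive, the singly labeled molecules are suspect too, since they may have lost the terminal label and kept the other. Map them by digestion and tandem mass spectrometry, or switch reagent. Evidence for these adducts is narrow, so only your own samples can show whether they affect you.
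5. Follow the conjugates for up to a week at fridge and staining temperatures, dialyzing so that released reagent cannot reattach. Loss is 1 − (current labeled fraction / initial labeled fraction). Even in the cold, it can range from nothing to over half within days. Because you use serum, also challenge with 1,000 equivalents of a dipeptide.
6. For each nanobody, pick the reagent leaving the most correctly placed single label on day five, and recheck with the dye attached.

Then divide calibrated dyes per cell at saturation by that day's mean dyes per nanobody. This assumes one nanobody per receptor and equal binding by labeled and unlabeled molecules.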